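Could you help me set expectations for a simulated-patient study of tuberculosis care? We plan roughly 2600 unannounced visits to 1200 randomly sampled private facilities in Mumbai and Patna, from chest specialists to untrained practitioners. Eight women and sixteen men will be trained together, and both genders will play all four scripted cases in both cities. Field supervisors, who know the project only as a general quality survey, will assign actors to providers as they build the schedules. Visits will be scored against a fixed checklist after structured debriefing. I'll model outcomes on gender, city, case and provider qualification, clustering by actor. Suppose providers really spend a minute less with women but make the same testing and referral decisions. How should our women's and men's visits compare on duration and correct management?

I'll follow a visit from scheduling to the final coefficient. Assignment comes first: without formal randomisation, could women be sent to better or worse providers? To hide or create a gap, scheduling would have to track both gender and provider quality within city, case and qualification. Supervisors don't know the gender question, and both genders cover every case in both cities. Travel convenience might produce some sorting, but probably little, and I can check balance by neighbourhood and provider characteristics.

Next, the consultation becomes a debrief and a score, where details could be lost differently by women and men. Shared training and a fixed checklist limit that, and test orders and referrals are concrete events. Individual pacing and recall still enter the model, so having only 24 actors limits precision more than 2600 visits suggests, but it gives me no particular direction of bias.

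I would expect women's visits to be about one minute shorter, with an adjusted difference in correct management near zero, assuming prescribing is also similar where it is scored. Shorter consultations need not lower a score based on decisions that haven't changed.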